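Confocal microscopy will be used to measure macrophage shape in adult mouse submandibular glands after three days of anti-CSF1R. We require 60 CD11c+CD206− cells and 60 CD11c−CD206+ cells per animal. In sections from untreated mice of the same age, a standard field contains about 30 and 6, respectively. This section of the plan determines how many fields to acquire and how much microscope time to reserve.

Acquisition will be planned separately for each population, with the final number set by a pilot. A single correction based on total macrophages would mainly describe the abundant CD11c+ cells. Both populations need CSF1R to develop, but that does not tell us how established cells withstand a few days without its signal. CD11c+ cells are markedly depleted. CD206+ cells may largely persist or may also be lost, and the reasons that labs differ have not been tested.

1. We will take baselines from our untreated images. Sorted yields are unsuitable because CD206+ cells appear scarcer by flow cytometry, possibly through poor release during digestion.

2. We will provisionally assume that one tenth of each population remains. This is only a booking assumption, and it predicts 3 CD11c+ cells and 0.6 CD206+ cells per field.

3. We will calculate fields as required cells × safety factor ÷ expected cells per field, rounding up. A factor of 1.5 gives 30 and 150 fields, so we will reserve time for 150 per treated animal.

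4. We will image a few treated and isotype mice using the intended dose, route, sex and collection day. Sections will be stained for IBA1, CD11c and CD206, with fields sampled systematically across the gland. Each retention will be the treated density divided by the control density, with gland size checked for changes. Shares of all macrophages will not be used, because an unchanged population gains share when its neighbors disappear.

5. We will recalculate using measured retentions. Should CD206+ retention be 0.75 while CD11c+ retention is 0.1, the requirements become 20 and 30 fields, and the originally abundant population sets the workload.

We will describe depletion as selective only if these counts support it, and only for this age, tissue and schedule. Preserved numbers will not be taken to mean that the cells are unaffected.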